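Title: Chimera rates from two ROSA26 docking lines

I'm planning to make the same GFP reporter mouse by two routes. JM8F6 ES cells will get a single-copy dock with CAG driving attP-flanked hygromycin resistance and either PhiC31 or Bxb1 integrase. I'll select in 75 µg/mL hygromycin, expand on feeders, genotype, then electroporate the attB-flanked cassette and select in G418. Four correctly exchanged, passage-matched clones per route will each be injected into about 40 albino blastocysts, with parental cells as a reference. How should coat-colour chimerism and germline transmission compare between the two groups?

An ES cell on either route experiences nearly the same history. It is electroporated, selected in hygromycin, expanded on feeders, electroporated again and selected in G418. Throughout the docking stage it also makes integrase. Because the integrase gene lies between the attP sites, correct exchange removes it, and the remaining protein is degraded and diluted over the following divisions. The cell that enters the blastocyst therefore carries the same reporter at the same locus on either route, with no integrase left.

The question is whether those earlier weeks leave lasting damage. PhiC31 can act at pseudo-sites in mammalian genomes and has been associated with DNA damage and rearrangements, whereas Bxb1 appears more stringent. However, expression here comes from a single copy, there is no attB donor for most of the period, and efficient recombination requires a matched pair of sites. Badly damaged cells also tend to be lost during expansion. To separate the groups, integrase would have to leave silent, heritable defects in a large share of the four clones. That is unlikely, particularly as mice can express PhiC31 broadly and remain fertile.

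A larger hazard is the culture itself. Two rounds of cloning give the cell opportunities to gain chromosome 8 or 11, or lose its Y, and an affected clone may look healthy yet contribute poorly or fail to transmit. Passage matching makes this burden similar for both routes, and checking chromosome copy number before injection would remove most such clones.

The two groups should give comparable coat-colour chimerism, seen as black JM8F6-derived fur on the albino background, and comparable germline transmission. Most euploid clones should yield transmitting males, with performance similar to or somewhat below the parental cells. Differences among clones will probably exceed any difference between integrases, so one failed clone would not implicate its route. Strong male chimeras bred to albino females should sire pigmented pups, about half of which carry the reporter.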